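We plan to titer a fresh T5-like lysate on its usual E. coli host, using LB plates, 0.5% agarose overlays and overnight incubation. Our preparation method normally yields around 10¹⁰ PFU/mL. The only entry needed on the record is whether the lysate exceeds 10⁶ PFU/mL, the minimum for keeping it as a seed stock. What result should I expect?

You will be counting plaques in a fairly strong gel, and such gels depress size and number, probably by limiting particle movement. Overlays of 0.5–0.75% can read severalfold low, and agarose gives smaller, fewer plaques than agar even at 0.3%. That is why full counts call for 0.3% agar and a plateau check.

To change your answer, though, the loss would have to carry the lysate across the pass mark. A normal batch has a ten-thousandfold margin, which a four- or fivefold undercount comes nowhere near using up.

Expect small plaques, about a millimeter wide, and a comfortable pass. Plate your usual tenfold series in the overlay you planned, count a well-separated plate, and record whether it clears the minimum.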